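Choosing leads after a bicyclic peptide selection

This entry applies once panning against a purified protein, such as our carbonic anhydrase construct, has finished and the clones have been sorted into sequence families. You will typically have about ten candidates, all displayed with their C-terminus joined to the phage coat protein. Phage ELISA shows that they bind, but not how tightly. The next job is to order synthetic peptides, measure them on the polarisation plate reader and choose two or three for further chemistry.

Never discard a hit on the strength of one labelled form. A peptide can look micromolar with fluorescein on the end that carried the phage, yet bind at nanomolar concentrations unlabelled or labelled at the other end.

1. **Order three versions of each hit: unlabelled, N-labelled and C-labelled.** Keep spacers short and everything else identical. The fusion end is not automatically safe, because a dye differs chemically from a coat protein and may clash with the target or distort the peptide. On a small budget, buy one labelled version and the unlabelled one.

2. **Titrate protein into about 1 nM of each labelled version.** Fit anisotropy as A = Afree + (Abound − Afree)f, with f = [S − √(S² − 4RL)]/(2L). Here R is total protein, L is total labelled peptide and S = R + L + Kd. This accounts for protein used up by binding.

3. **Compare the two positions.** A gap well beyond replicate scatter suggests label interference. A good fit is no reassurance, since it describes only that conjugate.

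4. **Measure the unlabelled version by surface plasmon resonance (SPR) or competition.** For competition, bind 50–80% of a tracer and fit the full competitive equilibrium using that tracer's own Kd. The shortcut Ki = IC50/(1 + L/Kd) ignores depletion. A hit that cannot displace another family's tracer may bind elsewhere.

5. **Move to SPR if competition values cluster near the protein concentration.** The assay has stopped distinguishing tight binders.

6. **Rank and reject on unlabelled affinity.** Avidity does carry weak binders through panning, but confirm their weakness first, especially for a family's sole member.

7. **Keep a tracer within a few-fold of the unlabelled Kd.** Remeasure with any new cargo, which could impose its own penalty.

Evidence for this error is thin, with no known frequency or mechanism and no generally better terminus. If you measure every hit unlabelled, ranking needs no comparison of positions.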